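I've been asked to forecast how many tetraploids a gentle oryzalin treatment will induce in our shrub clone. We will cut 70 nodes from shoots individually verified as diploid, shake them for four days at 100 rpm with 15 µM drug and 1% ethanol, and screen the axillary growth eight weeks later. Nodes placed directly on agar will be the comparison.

Most people would worry about mixoploid starting material, but every donor shoot is verified. What bothers me is that the comparison drops the delivery together with the agent, so any effect of delivery will be booked to the agent. Chemists meet this when acid and base are fed into a well to switch a surfactant on and off. The vortices look like its work, yet form without it, possibly through buoyancy.

My feeds are the ethanol and the shaking, and they could inflate the apparent induction. Shrub nodes handled this way can produce tetraploids and mixoploids with no drug, although I don't know whether this clone will.

My forecast is a modest yield, of which a few percent might be background. I'll add 70 nodes shaken for four days in 1% ethanol, score survival, and run one shoot per survivor through the cytometer. I'll report as induced only treated yield minus control yield, with its confidence interval.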